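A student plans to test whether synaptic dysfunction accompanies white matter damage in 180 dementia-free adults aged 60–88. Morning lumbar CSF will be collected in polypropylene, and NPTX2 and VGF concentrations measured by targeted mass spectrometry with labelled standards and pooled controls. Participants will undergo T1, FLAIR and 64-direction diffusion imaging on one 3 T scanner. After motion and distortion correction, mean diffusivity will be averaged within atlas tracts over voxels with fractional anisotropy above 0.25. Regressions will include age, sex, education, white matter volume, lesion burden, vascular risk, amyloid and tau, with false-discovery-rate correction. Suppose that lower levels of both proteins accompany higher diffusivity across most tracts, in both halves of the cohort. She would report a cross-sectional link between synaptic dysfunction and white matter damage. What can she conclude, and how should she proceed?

Agreement between two proteins and across many tracts looks persuasive, but it would also arise if one background factor influenced all the measurements. Several candidates are already handled. Polypropylene limits adsorption, morning sampling limits daily variation, and labelled standards with pooled controls address analytical drift. A single scanner removes site effects, while the regressions cover age, vascular risk and Alzheimer pathology.

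A harder problem is that a CSF concentration reflects fluid volume and turnover as well as neuronal release. People differ considerably in their overall levels of brain-derived CSF proteins, and those with enlarged ventricles can have lower concentrations of many at once. NPTX2 and VGF could therefore fall together without any particular synaptic disturbance. Labelled standards would faithfully measure that dilution, and amyloid and tau are uncertain proxies for it because they also reflect disease.

The same anatomy can raise measured diffusivity. Enlarged ventricles and sulci put more fluid into voxels at tract borders, and free water diffuses roughly four times faster than water in white matter. The anisotropy threshold removes mostly fluid voxels, but a strongly aligned tract can contain considerable CSF and still exceed 0.25. Ventricular expansion can also accompany real changes in surrounding tissue water. White matter volume and lesion burden do not adequately capture these fluid spaces. Both halves of the cohort would share this confounding, so their agreement cannot exclude it.

She can conclude that lower concentrations accompany higher diffusivity, but there is a substantial risk that CSF volume and turnover explain part of the link. That concern is well founded, although its size is uncertain. Before giving a synaptic interpretation, she should make two changes: add ventricular volume relative to intracranial volume from the existing T1 scans to the models, and adjust both markers for non-synaptic, brain-derived reference proteins measured in the same CSF. Persistence would support her cross-sectional reading, whereas marked attenuation would leave it unestablished.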